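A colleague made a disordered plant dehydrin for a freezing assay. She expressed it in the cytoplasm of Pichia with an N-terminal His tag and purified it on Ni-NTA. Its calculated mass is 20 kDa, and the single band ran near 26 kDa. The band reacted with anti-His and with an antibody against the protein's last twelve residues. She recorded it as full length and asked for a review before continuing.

Her assignment is reasonable. A slow band can conceal a fragment when yeast secretes a disordered protein, because O-glycans added along the secretory pathway can more than offset the length lost to proteases. This dehydrin was made in the cytoplasm, so it never met that glycosylation machinery. A modest upward shift is ordinary for disordered proteins, which often bind SDS poorly. Her two antibodies also place both ends of the chain in the same band. She should record the apparent mass and go ahead with the freezing assay.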